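Biological functions share so much equipment that breaking one frequently breaks another, and the intended casualty gets all the attention.

Take Rev, a protein that carries an equine virus's RNA out of the cell nucleus. A mutation used to keep Rev molecules from joining together also misplaces them in the cell. Export then fails even for RNAs that need little joining.

Or take antibodies against a bare patch in HIV's sugar coat. They are identified by filling the patch and seeing what stops working. But one such mutation also thwarts antibodies to an adjoining site, which get miscounted. The mechanisms differ, yet both tools report two losses as one.

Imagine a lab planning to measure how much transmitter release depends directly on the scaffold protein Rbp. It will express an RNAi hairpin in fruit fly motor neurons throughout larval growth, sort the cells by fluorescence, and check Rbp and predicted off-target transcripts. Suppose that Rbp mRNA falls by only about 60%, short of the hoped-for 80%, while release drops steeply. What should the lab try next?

A stronger hairpin is tempting, but would leave the same assumption untested. Rev's location and the adjoining antibody site were presumed intact, and here Rbp's working partners are. If they have dwindled, the steep drop overstates Rbp's direct role.

In these neurons, silencing Rbp also roughly halves the message for Unc-13, which readies vesicles for release. Its synaptic protein falls almost as far as when it is itself the target, and the partners cac and Rim decline too. The evidence is narrow, and coordinated regulation is only a possible explanation.

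The lab should drop its cutoff, since a 60% knockdown can accompany a severe defect, and measure those three partners next. It should stain active zones for Unc-13A, with a direct unc-13 knockdown for scale. If partners fall, it should report a combined perturbation, try a non-overlapping hairpin to test for stray silencing, and restore Unc-13 to see how much release returns.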